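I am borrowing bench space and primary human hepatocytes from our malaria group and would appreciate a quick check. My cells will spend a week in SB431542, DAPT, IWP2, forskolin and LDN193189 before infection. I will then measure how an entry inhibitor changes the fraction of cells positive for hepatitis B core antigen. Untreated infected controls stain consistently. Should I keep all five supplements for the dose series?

Keep all five. The concern with this recipe arises in P. falciparum assays, where it preserves the host's differentiation yet supports schizonts poorly. You are measuring hepatitis B infection, which it does support, so there is no reason to rebuild your medium.

Run the dilution series with matched solvent, uninfected wells, vehicle-treated infected wells and a known entry inhibitor. Hold donor and inoculum constant, subtract background, and normalize the positive fraction to vehicle. Fit the dose-response curve as usual, checking host nuclei so that toxicity is not mistaken for protection.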